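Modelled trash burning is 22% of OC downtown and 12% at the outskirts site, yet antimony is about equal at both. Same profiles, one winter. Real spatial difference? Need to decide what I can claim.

You can claim that the model assigns trash burning a larger share of OC downtown, but not yet that there is more trash smoke there. Equal antimony doesn't settle it either way.

First convert the percentages to µg/m³ of OC, using days sampled at both sites. If outskirts OC is about 1.8 times downtown OC, perhaps from biomass burning or secondary aerosol, the trash contributions are equal and the conflict disappears. If downtown OC is similar or higher, the modelled gap needs explaining.

The likeliest explanation then is that antimony is a weak check. Its emission varies greatly with what is burned, and brakes and industry also release it. Plot it against copper or barium and against triphenylbenzene at each site. Tracking the metals suggests brake wear, although more brake antimony downtown would leave less for trash there and widen the disagreement. Look for an extra source at the outskirts too, and confirm that values are well above blanks.

The other possibility is model bias, since one profile may not suit both sites' waste, or trash may be absorbing traffic OC downtown. Compare measured triphenylbenzene directly, check that it drives the trash estimate and isn't overpredicted, and rerun with alternative trash and vehicle profiles. If natural gas or LPG is burned locally but isn't in the model, add it and see whether the gap narrows. It emits little OC, but its PAHs can be assigned to trash and inflate that estimate even with triphenylbenzene fitted. Then put a confidence interval on the paired daily differences.

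If triphenylbenzene is higher downtown and the gap survives those tests, claim a larger contribution at that site during that winter, noting that antimony did not corroborate it. If only the shares differ, claim similar concentrations but greater relative importance downtown. If the gap depends on the profiles, treat it as unresolved.

For now, you could write: “Trash burning accounted for an estimated 22% of OC downtown and 12% at the outskirts site during the study winter. Antimony concentrations were similar and did not independently confirm a spatial difference.”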